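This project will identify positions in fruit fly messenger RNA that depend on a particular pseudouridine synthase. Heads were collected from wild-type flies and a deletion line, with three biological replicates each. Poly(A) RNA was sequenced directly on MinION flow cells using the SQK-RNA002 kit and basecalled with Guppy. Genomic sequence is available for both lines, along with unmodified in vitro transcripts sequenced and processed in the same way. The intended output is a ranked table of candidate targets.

The standard analysis looks for excess U-to-C miscalls, and its weakness is that the signal depends on the sequencing chemistry and basecaller. With RNA004, real pseudouridines often produce hardly any mismatch, so sites must instead be scored on Dorado occupancy minus the unmodified 9-mer background. These libraries were made with RNA002, for which the miscall is the established signal. We will therefore use the standard analysis.

1. We will align all libraries to one reference with identical settings and discard ambiguous alignments, since mismapping can create apparent substitutions.
2. We will exclude positions with a genomic variant in either fly line, so that an inherited C is not mistaken for a modification.
3. At each reference uridine with adequate coverage in both lines and the control, we will divide C reads by all reads with a base called there. The coverage threshold will be fixed before genotypes are compared.
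4. We will calculate the same fraction in the unmodified transcripts, because some sequence contexts are miscalled without any modification.
5. We will test for excess mismatch in wild-type RNA over that control and correct for the number of positions tested.
6. Among passing sites, we will select those whose mismatch falls consistently across deletion replicates, and rank them by the size of the fall.
7. We will flag shallow coverage, low-complexity sequence and closely spaced candidates. Mismatch will be reported as a relative signal, because its relationship to occupancy varies with context.
8. We will seek chemical mapping evidence from fly heads before describing any target as high confidence.

Reports on how well mismatch tracks pseudouridine vary among laboratories. The analyst should confirm that known pseudouridines covered by these reads show the expected signal, and test leading candidates with matched modified and unmodified oligonucleotides. If later samples are run on RNA004, they will need a separate analysis.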